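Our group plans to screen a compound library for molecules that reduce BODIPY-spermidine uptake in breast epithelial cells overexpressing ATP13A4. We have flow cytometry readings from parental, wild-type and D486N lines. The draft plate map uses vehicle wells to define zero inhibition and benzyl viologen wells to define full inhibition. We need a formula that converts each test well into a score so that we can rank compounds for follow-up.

Start with what makes a cell fluorescent. After background subtraction, catalytically dead D486N cells report basal uptake, M = B. Wild-type cells add the transporter's share, giving W = B + T.

A compound that blocks a fraction f of T, and shifts basal uptake to B′, gives M′ = B′ and W′ = B′ + (1 − f)T. Eliminating the basal terms yields your score:

f = 1 − (W′ − M′)/(W − M).

Your draft instead divides by the drop that benzyl viologen causes. Although that drug inhibits native uptake elsewhere, it can leave these overexpressers as bright as vehicle. The denominator would approach zero, making the scores unstable.

Fill the positive control wells with the uptake competitor methylglyoxal bis(guanylhydrazone), or MGBG, at 10 µM for 30 minutes before adding probe. Test compounds on both lines, exclude wells with poor viability, and rank by f. Do not define MGBG as full inhibition, because its block may be partial and it is not specific to ATP13A4. Evidence is limited to one overexpression background, so try both controls on a pilot plate.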